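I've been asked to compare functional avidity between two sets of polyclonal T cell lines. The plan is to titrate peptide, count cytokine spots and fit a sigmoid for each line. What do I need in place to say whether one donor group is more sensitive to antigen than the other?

Matching EC50s wouldn't settle it. Gag293-specific CD4+ lines from HIV controllers respond at far lower doses than treated patients' lines despite similar midpoints, probably through a high-avidity minority. My lines may or may not behave that way, so I'll dilute until all reach background and also compare the lowest doses giving at least twice background. Bigger responses stay positive longer, so I'll subtract background and divide each curve by its own maximum. If a low-dose gap survives, I'll report it with EC50. Otherwise, EC50 stands and response size gets reported separately.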